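**Choosing kinase lines for the seed collection**

A plate crowded with healthy fission yeast is easily misread as proof that a nuclease never cut. If the target lies near an expendable chromosome end, almost every cell may have been cut and then repaired by recombination. Only a lethal break would have registered.

More broadly, when detection takes the activity plus a further event, cases lacking that event pass for negatives.

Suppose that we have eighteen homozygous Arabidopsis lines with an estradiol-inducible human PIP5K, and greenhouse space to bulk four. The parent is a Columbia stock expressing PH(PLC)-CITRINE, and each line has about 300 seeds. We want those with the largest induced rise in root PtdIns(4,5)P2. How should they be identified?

Imaging the resident sensor would repeat the survival assay's logic. Making lipid matches cutting DNA, and recruitment matches death, so we might abandon our most active stocks.

Indeed, in these roots PH(PLC) can stay cytosolic during a massive increase in PtdIns(4,5)P2. The reason is unknown, so base the choice on the lipid itself.

1. Take all eighteen lines and the parent, induced and mock-treated, with at least three replicates of three six-day-old seedlings.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Excise the roots, extract their lipids, run thin-layer chromatography and phosphorimage.
3. Express PtdInsP2 and PtdInsP as fractions of labelled phospholipid. Keep lines with parent-like mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise beyond the parent's response. Twofold is an unvalidated starting cutoff.
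4. Bulk the best four, regardless of PH(PLC) localisation. For support, introduce the PtdIns4P sensor PH(FAPP1) in another colour and check that induction removes it from the plasma membrane.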